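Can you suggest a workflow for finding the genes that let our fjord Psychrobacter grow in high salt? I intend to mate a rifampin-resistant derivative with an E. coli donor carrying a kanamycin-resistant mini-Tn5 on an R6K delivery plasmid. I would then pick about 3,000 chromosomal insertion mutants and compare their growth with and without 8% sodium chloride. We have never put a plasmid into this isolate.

Standard transposon mutagenesis suits this job. Replicon choice matters when a plasmid must persist in Psychrobacter. There, even pBBR1MCS-2 has a few unconfirmed failures, results are inconsistent across labs, and you would check the empty vector in your strain. Your plasmid only delivers a transposon to the chromosome. It is meant to disappear, and adding a native replicon would give you resistant colonies without insertions.

Run a small mating and select on kanamycin plus rifampin, with donor-only and recipient-only controls. Use the yield to decide how far to scale up. Confirm that a handful of colonies are Psychrobacter, and use PCR to check that they contain the transposon and lack the delivery backbone. Map a few junctions to make sure the insertions are at different sites.

Then array mutants from several independent matings and replicate them onto ordinary and high-salt media. Retest those that grow poorly only in salt, and sequence their insertion sites. Proceed with your R6K plasmid as it is.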